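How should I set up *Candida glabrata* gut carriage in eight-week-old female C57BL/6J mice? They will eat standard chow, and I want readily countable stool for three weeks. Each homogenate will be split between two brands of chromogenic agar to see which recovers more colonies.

**Best answer:** Easy counts usually come from suppressing a newcomer's competitors, which misleads whenever the answer depends on competition. Antibiotics could, for example, hide a yeast mutant's fitness defect. For that kind of work you would pilot plain water, checking locally because labs disagree: 10⁸ cells can persist for three weeks at about 10³ CFU/g of cecum in one facility, yet vanish within days elsewhere.

Your comparison, though, begins after the sample leaves the mouse. The drug will disturb the bacteria, but both agars receive the same suspension, so their difference still measures recovery.

Use ampicillin at 1 mg/mL in the drinking water, gavage 10⁸ cells once, and spread equal volumes of each homogenate on both agars.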